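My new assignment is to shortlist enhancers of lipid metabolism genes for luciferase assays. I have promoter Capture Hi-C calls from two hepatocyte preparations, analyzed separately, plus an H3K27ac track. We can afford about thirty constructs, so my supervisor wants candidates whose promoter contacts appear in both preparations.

I should accept nearby calls for the same promoter as support, starting at 20 kb and adjusting from the nearest-call distances between preparations. Sparse counts move peaks, so demanding identical fragments would lose good candidates. Exact overlap is below a tenth for ChiCMaxima and approaches half for GOTHiC, but switching needn't improve my shortlist.

This tolerance won't identify which enhancer to clone, so every H3K27ac peak in a matched region remains a candidate. Experience elsewhere is uneven, and I'll inspect both preparations' smoothed profiles before ordering constructs.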